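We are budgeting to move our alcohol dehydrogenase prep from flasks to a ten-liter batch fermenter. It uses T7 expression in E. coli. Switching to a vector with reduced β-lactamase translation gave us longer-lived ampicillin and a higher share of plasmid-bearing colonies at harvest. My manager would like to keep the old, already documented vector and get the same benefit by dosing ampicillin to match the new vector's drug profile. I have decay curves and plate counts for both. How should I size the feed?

First find out whether the drug profile caused the benefit. Your new vector also spares cells some β-lactamase synthesis, and no feed can give that saving to the old one.

Run flasks of each vector with and without ampicillin, both induced and uninduced. Plate at induction, at intervals through harvest, and overnight. Use selective agar that stops the host but fully recovers both vectors, and divide its counts by those on plain agar. Subtract old retention from new retention in each medium. Read from your measured curves how long ampicillin actually remains inhibitory after induction.

If the gap is about as large without ampicillin, copying the drug profile would copy something that contributed little. Lower burden would be the likely, though unproven, cause, and I would budget for changing vectors. If the gap closes, selection matters and a matched feed deserves a pilot.

A feed that stays inhibitory throughout production could help in either case, but that is a different regime and needs its own test. Measure enzyme yield before spending, because better retention need not raise it.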